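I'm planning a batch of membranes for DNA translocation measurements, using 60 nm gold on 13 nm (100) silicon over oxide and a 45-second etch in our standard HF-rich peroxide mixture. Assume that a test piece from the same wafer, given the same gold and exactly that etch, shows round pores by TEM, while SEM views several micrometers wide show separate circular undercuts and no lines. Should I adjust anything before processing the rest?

Repeat the test piece's etch exactly, with the same mixture and the same 45 seconds. On your assumption, it already makes the openings you want.

People do sometimes have to change baths when they move to very thin silicon. Gold can track along the film even when HF is in large excess. For example, 200 nm particles on an 18 nm layer cut slits up to several micrometers long in 19 M HF with 155 mM peroxide. The remedy there is to bring the peroxide down to around 20 mM while leaving the HF alone.

Your test piece would have revealed that behavior. SEM views of that width are where long cuts show up, and yours contain only separate circles. The TEM confirms that the pores themselves are round. Since the wafer, gold, bath and timing all match the planned batch, those images apply directly, and lowering the peroxide would have nothing to fix.

Take your full HF precautions as always, and process the rest in your standard mixture.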